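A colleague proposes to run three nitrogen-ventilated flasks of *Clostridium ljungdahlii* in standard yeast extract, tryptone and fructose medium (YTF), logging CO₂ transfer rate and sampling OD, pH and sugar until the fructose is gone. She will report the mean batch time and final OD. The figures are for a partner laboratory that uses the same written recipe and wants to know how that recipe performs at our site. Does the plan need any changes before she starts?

The plan is sound. Standard YTF leaves this organism short of iron, so she should expect the CO₂ transfer rate to level off while fructose remains. That becomes a problem when the resulting batch time is presented as the best the organism can do. Here the partner has asked how a particular recipe performs, and the plateau is part of that performance. Adding iron would give figures for a medium that the partner does not use.

She should make the medium exactly as written, record the yeast extract and tryptone lots, and start all three flasks from one actively growing preculture. Strain, starting OD, temperature, fill volume, shaking and gas flow should match the partner's. Both sites should also define the end of the batch in the same way, for example as the time when fructose becomes undetectable.

Sampling should continue through the slow stretch, and the report should give the curves, means and spread as performance in unsupplemented YTF. Go ahead with the standard recipe.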